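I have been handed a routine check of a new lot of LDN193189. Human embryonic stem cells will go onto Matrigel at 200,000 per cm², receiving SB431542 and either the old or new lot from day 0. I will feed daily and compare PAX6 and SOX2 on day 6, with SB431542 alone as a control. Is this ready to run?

A compound meant to influence early fate goes in just as induction starts, which reminds me of BRG1 degraders. ACBI1 needs to be started ahead of induction to produce neural crest, probably because the cells otherwise begin responding before BRG1's influence has faded.

That requires a race between the treatment and a separate cue. Here there is no such race, because SMAD inhibition is the cue, and LDN193189 is part of it. Adding it a day early would just deliver part of the induction early, and test the lot in a protocol we don't use.

The plan is ready. Both lots go in on day 0, at the same concentration.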